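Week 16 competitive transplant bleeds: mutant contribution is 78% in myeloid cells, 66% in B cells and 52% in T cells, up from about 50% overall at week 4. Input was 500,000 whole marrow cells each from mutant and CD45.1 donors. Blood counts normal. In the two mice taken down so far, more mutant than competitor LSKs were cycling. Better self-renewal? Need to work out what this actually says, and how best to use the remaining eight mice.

This shows a competitive repopulation advantage, but not yet better self-renewal. Myeloid cells track current stem and progenitor output most closely, so 78/66/52 could simply reflect slower lymphoid turnover, though myeloid bias is possible. The cycling result is only two mice, most LSKs aren't stem cells, and cycling can precede exhaustion. It could also mean the mutant is suppressing the competitor.

For the remaining eight, I'd do this:

1. Bleed at week 20 and compare trends within each lineage.
2. Take five for absolute counts and chimerism in HSCs (CD150-positive, CD48-negative LSKs) and progenitors, with Ki-67/DAPI. Enrichment already in HSCs supports a stem cell advantage, while enrichment only downstream points to progenitors.
3. From those five, sort 100 to 200 HSCs per genotype and transplant equal numbers with 200,000 distinguishably marked support cells into three or four irradiated recipients per donor. Follow for at least 16 weeks. Greater multilineage output and HSC regeneration would support better self-renewal relative to these competitors. Whole marrow is easier but carries over the existing skew, while limiting dilution is better if I need functional frequencies.
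4. Keep three to weeks 32 to 40 for exhaustion or disease.

I also need HSC frequencies in untransplanted donors, since equal marrow needn't mean equal stem cells, and wild-type CD45.2/CD45.1 control chimeras to reveal any congenic advantage and establish normal competitor cycling. Run those alongside the next cohort and compare each population's cycling and absolute HSC count with its control counterpart, since chimerism alone can't separate a mutant gain from a competitor loss.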